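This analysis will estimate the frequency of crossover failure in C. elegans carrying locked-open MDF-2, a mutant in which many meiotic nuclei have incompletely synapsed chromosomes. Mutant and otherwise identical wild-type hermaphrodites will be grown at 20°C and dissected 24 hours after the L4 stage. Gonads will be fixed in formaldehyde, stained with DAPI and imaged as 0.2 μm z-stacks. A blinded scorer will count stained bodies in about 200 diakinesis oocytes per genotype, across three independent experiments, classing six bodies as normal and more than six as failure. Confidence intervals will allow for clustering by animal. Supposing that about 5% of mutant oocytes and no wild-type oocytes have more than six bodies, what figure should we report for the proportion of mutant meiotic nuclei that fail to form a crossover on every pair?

Let's start with why the count works. A pair joined by a chiasma makes one DAPI body, and a pair without one makes two. To turn that into a frequency for all meiotic nuclei, we need normal and defective nuclei to reach diakinesis equally often. That is reasonable in wild type, where roughly half of germ cells die largely irrespective of their quality.

Our mutant, however, has many incompletely synapsed nuclei. Unsynapsed chromosomes and unrepaired recombination intermediates can each trigger apoptosis in late pachytene, before we count. We might hope that locking MDF-2 open disables this culling, since MDF-2 participates in the synapsis checkpoint. But the DNA damage checkpoint provides a separate route, so we cannot assume that the defective nuclei survive.

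How much could that matter? As a rough illustration, if 20% of nuclei fail, and a tenth of those survive against half of the normal ones, we get 2 abnormal oocytes for every 40 normal ones, or about 5%. Fivefold selection would thus hide a fourfold higher failure rate. Alternatively, synapsis may finish late, or partial synapsis may suffice for a crossover, so we cannot substitute the asynapsis frequency either. Touching univalents could also be undercounted, but with these z-stacks that should be a minor error.

We should report that about 5% of surviving diakinesis oocytes have more than six bodies, against none in wild type, with the clustered interval. The proportion of all meiotic nuclei that fail is probably higher and cannot be recovered from this count. To estimate it, we should repeat the scoring in a ced-3 or ced-4 background for both genotypes, which blocks apoptosis, and ideally count COSA-1 foci in late pachytene, looking for nuclei with fewer than six.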